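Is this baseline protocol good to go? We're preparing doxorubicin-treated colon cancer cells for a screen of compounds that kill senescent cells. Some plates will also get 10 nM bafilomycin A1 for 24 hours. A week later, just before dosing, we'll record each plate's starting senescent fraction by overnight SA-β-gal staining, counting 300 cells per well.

Best answer: Your pretreatment has direct access to the machinery behind your marker, and markers under two influences can't tell you which one changed. In pump-deficient bacteria, for instance, an envelope stress response raises an iron-starvation gene, suggesting a shortage that other genes don't bear out.

Bafilomycin inhibits lysosomes, and SA-β-gal is a lysosomal enzyme. Staining remains nearly absent a week after that pulse, probably from persistent enzyme disruption, although the cells still look senescent. Those plates would seem to contain almost no targets.

Replace the stain in your definition before starting. Use propidium iodide to count cells above 4C, and in sister wells score cells that are enlarged, p21-positive and EdU-negative after 24 hours of labelling. Apply identical gates and thresholds to both groups.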